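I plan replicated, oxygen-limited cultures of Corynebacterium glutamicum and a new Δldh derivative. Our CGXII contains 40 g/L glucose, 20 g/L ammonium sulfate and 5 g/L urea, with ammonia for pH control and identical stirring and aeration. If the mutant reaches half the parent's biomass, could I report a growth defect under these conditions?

Yes, and your recipe is why, but it takes a moment to see. You are judging a strain in a defined medium, where a missing ingredient can masquerade as a damaged metabolism. That requires something to have been left out. In urea-free CGXII, Δldh growth can be roughly halved, and urea restores it, possibly by supplying nitrogen or CO2.

Both your strains already receive the standard dose, so that omission cannot explain a gap. Run the comparison as planned and report any defect with the recipe. Growth alone won't establish redox imbalance as its mechanism. Record titre and product per biomass as usual when judging the strain as a producer.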